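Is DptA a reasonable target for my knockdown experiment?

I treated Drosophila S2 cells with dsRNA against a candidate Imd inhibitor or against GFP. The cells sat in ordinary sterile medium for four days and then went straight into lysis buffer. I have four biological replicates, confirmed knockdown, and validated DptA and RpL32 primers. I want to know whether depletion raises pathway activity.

Yes, use DptA. Diptericins can miss a lost inhibitor in strongly infected flies, such as six hours after a heavy P. rettgeri dose. That setting calls for Attacin D and attention to stimulus-dependent Toll input, which can mask repressors of Relish-only transcription. Your cells were never stimulated, so DptA is far from full induction and has plenty of room to rise. Normalize to RpL32 and report 2^(−ΔΔCt) against the GFP control. Reports on these markers are mixed, so check your cells' responsiveness with a known inhibitor knockdown, such as pickle.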